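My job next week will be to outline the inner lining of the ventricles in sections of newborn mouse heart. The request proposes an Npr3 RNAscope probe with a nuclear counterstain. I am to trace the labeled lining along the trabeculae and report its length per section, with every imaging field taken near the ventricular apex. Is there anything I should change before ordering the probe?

I need the probe to label all the tissue I am supposed to trace. Npr3 has a gap in its coverage: in perinatal mouse heart, as in human fetal heart, its RNA is present in chamber endocardium and undetected in valve endothelium. That would matter if I had to follow the lining onto the leaflets. It would also matter if I wanted valve cells from a human iPSC culture, where I would try a LEPR+ CLDN5− sort and check the product with other genes.

My fields, though, are all near the apex, well away from the valves. The lining over those trabeculae is chamber endocardium, which is exactly where Npr3 is expressed at this age and in this species. Whatever keeps the signal out of valves, it takes nothing away from the length I will measure, and a second marker to cover them would add work without changing my answer.

I will order the Npr3 probe, run the usual RNAscope controls and trace the ventricular lining as requested.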